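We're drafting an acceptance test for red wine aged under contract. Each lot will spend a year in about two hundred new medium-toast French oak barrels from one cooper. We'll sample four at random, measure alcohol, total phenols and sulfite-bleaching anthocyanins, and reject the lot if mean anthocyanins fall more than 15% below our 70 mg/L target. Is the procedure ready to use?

Consider what sort of number will decide the sale. It is a balance between two larger quantities, and a thin balance swings widely in percentage terms when either quantity shifts a little. An average of a few such values can cross a limit by luck.

Here the quantities are total pigment color in acid and scaled sulfite-resistant color, which draw close once about half the pigment has polymerized. Depending on which bungs you pull, you could reject a sound lot or accept a deficient one, while steady alcohol and phenol results make the sample look representative.

So hold the procedure back. After a year, anthocyanins measured this way can have a between-barrel coefficient of variation (CV) of 30–50%, compared with 3% for phenols, even from one cooper. The subtraction is probably part of the reason. At 37%, four barrels give a 95% interval of about ±59%. Detecting a 15% departure from target, with 80% power at 5% significance, takes (2.8 × 37/15)², or about 48 barrels.

Before writing that into the contract or deleting the clause, try HPLC or the pH-differential assay beside your present method on the same year-old barrel samples. For reasons not yet known, they can give CVs of only 3–10% in other wines. If that holds for yours, name that assay in the contract, reset the target on its scale, and calculate the sample size from its CV.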